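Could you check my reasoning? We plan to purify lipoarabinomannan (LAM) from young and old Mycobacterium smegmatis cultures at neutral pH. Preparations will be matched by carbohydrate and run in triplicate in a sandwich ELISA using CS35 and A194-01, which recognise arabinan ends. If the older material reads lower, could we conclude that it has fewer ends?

Unequal yield is the usual objection, but matching carbohydrate deals with that. My concern is that you are counting a structure by binding, which misses any copy that is obstructed. One antibody nearly stops staining the protease ADAM10 on dying T cells, probably because its site gets pulled against the membrane.

LAM ends can carry succinate esters. If older cultures add more, you would mistake covered ends for missing ones.

With this antibody pair, deacylated LAM saturates at roughly 8- to 10-fold lower concentration, probably through unmasking, though your material needs its own test. Losing the lipid anchor impairs direct coating, with no net penalty in a sandwich. Treat an aliquot of each preparation with 0.25 N NaOH, initially for two hours at 37 °C. Neutralise, desalt, rematch carbohydrate and titrate beside mock-treated aliquots. If esters explain the gap, it should close.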